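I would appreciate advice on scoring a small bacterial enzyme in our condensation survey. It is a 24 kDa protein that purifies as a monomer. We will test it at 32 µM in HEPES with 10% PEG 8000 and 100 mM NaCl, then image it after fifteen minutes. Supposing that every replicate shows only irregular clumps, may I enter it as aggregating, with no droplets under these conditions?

Yes, that entry would be correct. Clumps deserve a second look when the starting material is a stable oligomer: Synechocystis IM30 aggregates in PEG and salt, but gives droplets after its barrels are dismantled by urea or mutation. Your enzyme is a monomer, so there is no assembly to dismantle and no reason to add urea. Run the assay as planned, with a buffer-only sample for comparison, and classify it from the images. If they show irregular clumps, record aggregation at those concentrations and move to the next protein.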